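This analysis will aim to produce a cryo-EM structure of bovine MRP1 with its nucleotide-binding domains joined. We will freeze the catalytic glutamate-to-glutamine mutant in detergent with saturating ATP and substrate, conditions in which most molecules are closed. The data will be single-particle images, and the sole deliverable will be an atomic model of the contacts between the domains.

A hasty report might call the resulting structure permanently locked, which no map can show. This mutation doesn't always extend closure, and when tethered in detergent at room temperature this mutant reopens as quickly as wild type. That matters when each molecule must remain shut over time.

Our model requires only that enough particles be closed at the instant of freezing, so dwell-time comparisons are unnecessary. We will use the mutant, classify particles as usual, refine the closed class and build the interface, making no claim about its lifetime.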